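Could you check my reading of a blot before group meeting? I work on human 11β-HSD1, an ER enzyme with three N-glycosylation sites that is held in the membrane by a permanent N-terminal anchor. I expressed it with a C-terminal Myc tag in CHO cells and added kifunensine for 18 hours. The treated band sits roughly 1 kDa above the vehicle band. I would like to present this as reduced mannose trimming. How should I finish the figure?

Your reading is reasonable, and you can go ahead with it.

I would hesitate if your protein shed its signal sequence slowly, as EDEM1 does. Such proteins exist in cleaved and uncleaved forms, and a long incubation might change their proportions. Because the uncleaved form is about 2–4 kDa heavier, it could pass for a protein with untrimmed glycans, and you would need to see whether the gap survived PNGase F. Your enzyme, however, keeps its anchor permanently. That segment is present in both lanes, so there is no cleavage step for the treatment to delay.

Here is how I would finish.

1. Run vehicle and treated samples in neighboring lanes with similar amounts of the enzyme, since overloading distorts small shifts.
2. Estimate the gap against the ladder, and confirm it with independent cultures.
3. State the expected range. At 162 Da per mannose, one to four extra residues on each of three glycans add approximately 0.5–1.9 kDa.
4. Describe the slower band in the legend as consistent with mannose retention.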